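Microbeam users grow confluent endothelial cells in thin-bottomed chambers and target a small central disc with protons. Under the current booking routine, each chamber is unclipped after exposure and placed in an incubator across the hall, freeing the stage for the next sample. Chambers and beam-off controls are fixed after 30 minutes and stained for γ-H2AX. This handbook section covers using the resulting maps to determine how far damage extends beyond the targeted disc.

These maps probably reflect a relay in which cells regenerate ATP, IP3 and calcium signals. Released messengers build up in the still liquid over the cells. Unclipping and carrying a chamber can mix them into the bulk medium and weaken distant damage, however precisely the beam was aimed.

1. Book the stage through to fixation, and leave the chamber warm and motionless with its medium unchanged. This preserves the layer thought to sustain the relay.
2. If some chambers must leave, compare them with chambers fixed in place after the same interval. Give each group beam-off controls, since handling might also alter background.
3. Subtract the matching control's percentage of positive nuclei in each distance bin. This removes background but cannot replace lost signal.
4. Calculate stationary excess minus moved excess over a band chosen beforehand. You need your own estimate because the evidence is narrow and provides no general correction factor.
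5. Without that comparison, describe damage in moved chambers as probably underestimated, since a faint outer region may reflect the trip across the hall.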